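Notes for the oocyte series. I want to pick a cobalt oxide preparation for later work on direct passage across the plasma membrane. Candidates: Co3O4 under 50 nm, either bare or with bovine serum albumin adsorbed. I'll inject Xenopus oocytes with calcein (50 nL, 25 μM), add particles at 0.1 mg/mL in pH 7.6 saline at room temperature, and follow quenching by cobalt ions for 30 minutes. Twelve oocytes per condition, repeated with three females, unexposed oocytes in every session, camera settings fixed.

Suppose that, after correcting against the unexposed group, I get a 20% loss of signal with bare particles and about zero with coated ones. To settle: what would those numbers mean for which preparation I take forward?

Quenching requires cobalt ions to reach the dye, so the signal depends on both entry and dissolution. The oocyte holds 1.25 pmol of calcein, and a 20% loss corresponds to roughly 0.25 pmol of bound cobalt, or about 20 pg of oxide, with more needed to allow for cytoplasmic binding. Slight dissolution can therefore be detected.

One concern is that coated particles might enter equally well but release no ions. To turn 20% into about zero, albumin would have to suppress release by roughly tenfold. Adsorbed albumin is a hydrated, patchy layer that lets water and small ions through, so it is a poor seal. It does bind cobalt, but a monolayer amounts to only tens of proteins on a particle containing hundreds of thousands of cobalt atoms, which is little capacity unless dissolution is extremely slight. Some slowing is possible, but the likelier explanation is that the coat changes the surface and reduces the close membrane contact needed for passage. Even silent entry would make the coated preparation unsuitable for work using this readout.

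The opposite concern is that bare particles might dissolve in the bath and quench the dye through ion uptake. However, Co3O4 is very poorly soluble at pH 7.6, and these oocytes have no added metal transporter, so both the supply of external ions and their uptake should be small. That makes this an unlikely source of the whole 20%, and a particle-free filtrate would check it during the later work.

The bare Co3O4 is the preparation to take forward. It gives a measurable intracellular cobalt signal consistent with membrane passage, whereas the coated preparation gives no evidence of entry within 30 minutes and is a useful negative comparator. The 20% describes dye quenching and should not be read as the fraction of particles that entered.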